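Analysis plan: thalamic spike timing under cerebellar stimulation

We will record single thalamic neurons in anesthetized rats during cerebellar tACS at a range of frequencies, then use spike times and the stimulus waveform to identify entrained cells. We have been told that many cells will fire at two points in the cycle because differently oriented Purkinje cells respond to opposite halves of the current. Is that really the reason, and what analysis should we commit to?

The Purkinje cell explanation is a possibility that has not been demonstrated. The firing pattern itself is common, especially at 80–125 Hz, and the analysis does not depend on its origin. Peaks 180° apart cancel in the ordinary phase-locking value, driving it toward zero when they are equal.

For every cell and frequency, we will therefore compute |mean(exp(iθ))| and |mean(exp(2iθ))| from the N spike phases θ. Doubling aligns opposite peaks. We will classify a cell as responsive when the larger score exceeds 4.2/√N, and describe two-peaked responses by their shape without assigning a mechanism.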